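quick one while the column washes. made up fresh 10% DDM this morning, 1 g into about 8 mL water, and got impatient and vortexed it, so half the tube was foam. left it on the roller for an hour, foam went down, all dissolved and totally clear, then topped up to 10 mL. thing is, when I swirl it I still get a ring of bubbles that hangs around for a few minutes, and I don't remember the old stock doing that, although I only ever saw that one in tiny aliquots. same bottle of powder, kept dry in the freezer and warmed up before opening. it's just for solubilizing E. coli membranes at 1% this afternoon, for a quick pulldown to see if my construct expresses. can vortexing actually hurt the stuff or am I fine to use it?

You're fine to use it. Vortexing doesn't damage DDM, and bubbles that linger for a few minutes are normal for a 10% solution. Tiny aliquots just don't have room to show it. You also topped up after the foam settled, so the concentration should be right.

Add one volume of stock to nine of membrane suspension and rotate for about an hour at 4 °C. Mix gently at that stage, since foaming can denature protein. Save a little from before and after the clearing spin, so that if the pulldown is blank you can tell poor expression from poor extraction. Don't boil the gel samples, as membrane proteins often aggregate.

The rest of the stock can go into aliquots at −20 °C.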